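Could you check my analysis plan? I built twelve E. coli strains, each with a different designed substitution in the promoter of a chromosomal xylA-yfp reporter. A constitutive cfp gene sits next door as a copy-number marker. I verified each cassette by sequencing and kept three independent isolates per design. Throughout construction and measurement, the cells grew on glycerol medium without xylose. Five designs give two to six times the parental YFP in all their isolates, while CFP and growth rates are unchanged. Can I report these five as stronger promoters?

Yes, the usual reading holds. An unchanged marker misleads when cells have been selected for higher expression of the gene beside it. Selection can then enrich rare duplications that include the useful gene and omit the marker, so the gene's own dosage has to be measured.

Your cells never grew on xylose, so extra xylA copies offered no advantage, and nothing enriched such duplications. You also introduced the substitutions yourself, and independent isolates agree. That is already the reconstruction test used to confirm an evolved promoter mutation. I would proceed as follows.

1. Grow the isolates, the parent and a nonfluorescent control together in the glycerol medium, and read them at matched densities in exponential phase.
2. Subtract the medium blanks, divide fluorescence by optical density, and subtract the nonfluorescent control's value.
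3. Divide each corrected YFP value by the parent's.
4. Report the mean and spread for each design, treating its three isolates as the replicates.

Show the steady CFP as a control, and attribute the increases to your substitutions.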